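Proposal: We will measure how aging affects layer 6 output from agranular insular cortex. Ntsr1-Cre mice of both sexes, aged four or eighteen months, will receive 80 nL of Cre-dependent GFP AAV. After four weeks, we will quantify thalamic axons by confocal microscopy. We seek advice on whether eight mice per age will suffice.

Review: Your sample size rests on a driver whose identity was established elsewhere in cortex. A transgene can be active in different cell classes in different regions. If this one largely misses insular layer 6, both ages will have few labeled thalamic axons, and you could wrongly report no effect however many mice you add.

For insula this is only a suspicion, prompted by mixed results in medial prefrontal cortex. There, Ntsr1-Cre can label a few accumbens-projecting layer 5a neurons and none in layer 6 (GN220), or mainly layer 6 corticothalamic neurons (a line listed as GN209). Whether founder line explains this is untested. Before fixing group sizes, confirm your line and run a pilot. Counterstain with calbindin, Ctip2 and FoxP2 to assign layers, immunostain GFP, and image both accumbens and thalamus.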